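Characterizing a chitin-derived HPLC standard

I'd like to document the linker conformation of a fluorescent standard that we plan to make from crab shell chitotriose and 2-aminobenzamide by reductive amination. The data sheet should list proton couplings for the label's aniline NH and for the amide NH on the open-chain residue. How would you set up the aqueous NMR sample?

Most people would reach for pH 6 to keep amide exchange slow. That reasoning misleads for hyaluronan tetrasaccharide labeled with 2-aminobenzoic acid, where the corresponding two protons are best measured at pH 9.4 and 5 °C. Your sugar and label both differ, so those conditions are a first choice that needs confirming. Begin there in 95% H2O/5% D2O, leave presaturation off, and look for resolved couplings on both NH peaks, with pH 6, 8 and 10 for comparison. Unless another value resolves the pair better, use 9.4 for your data sheet.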